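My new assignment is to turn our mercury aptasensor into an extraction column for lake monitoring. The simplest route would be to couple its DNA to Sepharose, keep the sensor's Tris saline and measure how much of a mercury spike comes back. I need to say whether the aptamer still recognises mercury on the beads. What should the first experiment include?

A quick recovery figure could credit the aptamer with mercury that any DNA-coated bead would hold. Lead columns have exactly this problem: some salines reject cadmium and cobalt yet leave lead on control DNA. I therefore need to screen media against both a control sequence and competing ions.

For lead, the working medium is 5 mM MgCl₂ alone, pH 6.0, with conditioning, loading and a 5 mL wash at 4 °C, followed by room-temperature EDTA with seven-minute holds. If magnesium acts by masking nonspecific sites, it could help me too, so it earns a place beside the sensor buffer in my screen. Poly-T won't do as my control, since thymine binds mercury. I'll choose a thymine-free strand of equal length.

For each medium, I'll run lake water on both sorbents, unspiked and spiked with mercury, copper, lead and cadmium. Measuring flow-through, washes and eluate will also reveal incomplete elution. I'll take a medium forward only if it returns around 70–80% of the mercury, with competitors and control mercury below roughly 15%.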